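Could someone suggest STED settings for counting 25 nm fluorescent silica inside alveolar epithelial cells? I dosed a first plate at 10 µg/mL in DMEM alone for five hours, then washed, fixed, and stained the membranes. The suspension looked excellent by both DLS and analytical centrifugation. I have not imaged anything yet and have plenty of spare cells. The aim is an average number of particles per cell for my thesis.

Look at one coverslip before booking a long session, and expect to repeat the exposure with serum. In DMEM alone, these particles can form micrometre-sized clusters on cells however good the bulk sizing looks. No setting fixes that. The clusters saturate the detectors, gentler excitation drops single particles from view, and watershed finds nowhere to cut.

For the new plate, add stock to DMEM with 10% fetal bovine serum immediately before dosing. Come down to about 1.2 µg/mL, because concentrated silica can agglomerate even then. Keep your five hours, wash twice, and fix. The recipe has a thin evidence base, so let the images confirm that you have isolated spots and no large clusters.

Then take whole-cell stacks with 30 nm pixels and 130 nm spacing, deconvolve, and apply Otsu and watershed. Count what lies entirely within the filled membrane mask, and call those objects, since each may conceal several 25 nm particles.

This measures uptake with serum. If your thesis requires its absence, you may have to settle for qualitative confocal images.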